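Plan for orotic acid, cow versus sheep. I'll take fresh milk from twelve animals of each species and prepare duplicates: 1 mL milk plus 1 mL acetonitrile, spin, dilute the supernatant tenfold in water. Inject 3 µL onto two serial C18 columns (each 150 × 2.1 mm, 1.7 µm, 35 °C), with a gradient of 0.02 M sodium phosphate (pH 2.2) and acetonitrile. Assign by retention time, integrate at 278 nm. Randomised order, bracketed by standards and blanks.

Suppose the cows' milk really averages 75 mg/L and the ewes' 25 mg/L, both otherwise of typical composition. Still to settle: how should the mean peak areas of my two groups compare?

Let's follow the sample to the detector. We dilute twofold and then tenfold, so we inject about 3.75 mg/L for cows and 1.25 mg/L for ewes. Both should be comfortably within the linear range, and 3 µL of roughly 5% acetonitrile should do little to the peak shape. Now suppose our ratio came out wrong despite perfect standards and blanks. We'd look for something that only milk brings along.

One candidate is a second compound under the peak, since orotic acid elutes early and we identify it by retention alone. Citrate is abundant, and lactate and acetate are also poorly retained. However, their carboxyl groups absorb near 210 nm and negligibly at 278 nm, where orotic acid's conjugated ring absorbs strongly. To pull our ratio from three down to two, a shared interference would have to mimic 25 mg/L of orotic acid. These acids can't approach that in fresh milk. Uric acid does absorb here, but it would need to overlap almost exactly to go unnoticed, which is unlikely with 300 mm of efficient column. One urate injection would locate it.

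The other candidate is precipitation, because ewes' milk contains more fat and protein and gives a larger pellet. To push our ratio to four, we'd have to lose an extra quarter of the ewes' orotate. Yet it is small, water-soluble and mainly in the milk serum, and liquid trapped in the pellet doesn't change the concentration of the supernatant we sample. The extra solids actually reduce the liquid volume slightly, raising the ewes' signal relative to the cows' by roughly a few percent.

So we should expect the cows' mean peak area to be about three times the ewes', corresponding to roughly 11 ng versus 3.8 ng on column. The plan can go ahead as written.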